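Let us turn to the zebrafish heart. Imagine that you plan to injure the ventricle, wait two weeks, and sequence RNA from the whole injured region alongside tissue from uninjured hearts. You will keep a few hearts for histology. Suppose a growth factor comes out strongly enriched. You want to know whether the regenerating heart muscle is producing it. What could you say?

A hurried answer would credit cardiomyocytes with RNA that was extracted from everything in the sample, including blood. Fish red cells have nuclei, which is easy to forget if you trained on mice.

Here is what happens in the adult newt. Its red cells carry transcripts for growth factors and metalloproteases, and they gather in the vessels of the limb blastema. A gene called Newtic1 is enriched in bulk blastema RNA, yet its protein marks those red cells.

Why does it rise, you ask? Possibly because there are more red cells in the sample. They may also switch the gene on near the wound. You needn't choose between those explanations, since under either one the bulk number gives you no right to credit resident cells.

That link is known for one gene in newt forelimbs, and isn't established in fish hearts. Different labs also get different results, so you check in your own fish.

First, assay the gene in whole blood. A positive puts blood on the list. A negative leaves it there, because cells at an injury can differ from those in circulation.

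Second, if blood is positive, test purified erythrocytes, as white cells might be the carriers.

Third, and this counts most, section hearts at two weeks, the same time as your RNA. Stain for the factor, and identify the red cells and vessel walls. Ask whether the signal sits in blood or in muscle. Seeing a nucleus in a positive cell won't tell you.

Fourth, remember that a secreted protein can end up far from its maker. Try in situ hybridization, and compare globin-positive cells with those around them. If the transcript is concentrated in red cells, they are implicated.

So until you have placed that signal, your slide should read, "Enriched in injured ventricle; possible sources include erythrocytes."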